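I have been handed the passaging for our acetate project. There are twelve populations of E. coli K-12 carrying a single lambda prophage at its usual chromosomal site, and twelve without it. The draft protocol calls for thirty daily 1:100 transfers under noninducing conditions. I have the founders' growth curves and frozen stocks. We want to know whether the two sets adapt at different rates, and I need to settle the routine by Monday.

A hasty plan would treat these lines like M13 cultures and add ancestral cells daily, introducing needless gene flow into a comparison of adaptation rates.

When would I need that addition? An unselected chronic phage that replicates outside the chromosome is inherited imperfectly. Its copy number and output fall as the infection ages, and it can vanish from most lines. Supplying about 1% uninfected ancestor per transfer can keep it going, probably through new infections.

My phage, however, sits in the chromosome. It is copied with the host's DNA, and each daughter receives it without being infected anew. Nothing in our conditions is meant to induce it, so ordinary dilution is right.

I will move 2 µl of each culture into 198 µl of medium daily and freeze samples along the way. At the end, I will measure each line's growth against its own founder and compare the gains between sets. A routine PCR across a prophage junction will confirm strain identity. The draft can go ahead unchanged.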